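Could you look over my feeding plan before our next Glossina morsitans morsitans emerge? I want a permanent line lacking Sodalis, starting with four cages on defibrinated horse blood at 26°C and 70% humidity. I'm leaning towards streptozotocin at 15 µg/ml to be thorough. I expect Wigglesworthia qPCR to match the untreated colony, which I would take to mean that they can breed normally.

Give 0.5 µg/ml at every feed, from emergence onward through reproduction. Females will retain their fecundity and produce offspring free of Sodalis. At 15 µg/ml, as throughout 2.5–20 µg/ml, you would get your normal Wigglesworthia reading, but also atrophied ovaries and no more than one larva per mother.

Tally larvae per surviving female against an untreated cage for two cycles or more, since one birth does not show lasting fertility. Confirm clearance in the young by qPCR and microaerophilic culture, then breed the cleared cohorts together on unmedicated blood.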